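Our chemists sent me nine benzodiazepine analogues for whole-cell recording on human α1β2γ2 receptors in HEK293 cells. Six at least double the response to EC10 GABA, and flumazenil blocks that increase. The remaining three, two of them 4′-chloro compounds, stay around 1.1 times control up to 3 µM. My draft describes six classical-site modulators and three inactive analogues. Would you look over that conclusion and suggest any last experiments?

Curves like your last three arise when a compound fails to bind, binds without effect, or potentiates at the classical site while inhibiting at another. Since only your potentiators met flumazenil, the third explanation remains open, especially for the 4′-chloro pair.

Take all three through 1–3000 nM again, with and without 3 µM flumazenil. Keep EC10 GABA, pre-apply both drugs, include a control showing complete block of diazepam potentiation, and move to fresh cells if recovery is incomplete.

Beside each ordinary curve, plot I(GABA + flumazenil + analogue)/I(GABA + flumazenil), with time-matched rundown corrections for both. Look for this ratio slipping below 1, perhaps by a third. Require concentration dependence and a plateau confidence interval excluding 1, from at least four independent experiments.

Describe any such analogue as lacking net modulation alone but showing inhibition under flumazenil, consistent with opposing actions. That interpretation has limited support so far, so see whether it also inhibits α1β2 receptors without flumazenil. Analogues flat in both conditions show no detectable modulation and can proceed to diazepam competition for silent binding.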